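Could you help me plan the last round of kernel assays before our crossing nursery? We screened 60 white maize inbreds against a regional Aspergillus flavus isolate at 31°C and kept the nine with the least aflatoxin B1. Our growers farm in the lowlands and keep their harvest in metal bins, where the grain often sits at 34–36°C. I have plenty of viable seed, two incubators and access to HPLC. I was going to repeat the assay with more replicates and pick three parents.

Put that effort into testing all nine at 31°C and 35°C side by side. Resistance depends on the living kernel and can fail at temperatures that barely restrain the fungus. A line that looks excellent at 31°C could become as contaminated as a susceptible one in your growers' bins, and more replicates at 31°C would never reveal it.

1. Set one incubator to each temperature. Your bin records support 35°C as the upper setting.
2. Include intact, viable kernels of all nine lines, resistant and susceptible checks, and killed kernels in both incubators.
3. Keep everything else equal. Use 10 g of kernels per flask at 25% moisture, gas-permeable stoppers, your regional isolate and five days of incubation. Run at least three replicates in each of two runs, swapping the incubator settings between runs.
4. Measure both toxin and sporulation, since one is a poor guide to the other.
5. Verify that the checks separate at 31°C. Keep the hot results even if the checks converge, because that may be a real loss of resistance.
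6. Read the killed controls. If heat raises toxin only in living kernels, suspect failing resistance. If even killed kernels have little toxin, suspect fungal suppression. Autoclaving can damage wax and cuticle, so this does not isolate the embryo's role.
7. Analyse log toxin for line, temperature and their interaction, and compare lines within each temperature. Favour the three whose higher mean is lowest. If all nine fail when hot, look for more germplasm.
8. Before committing, assay your favourites separately with a shallow cut over the embryo to see whether their advantage survives damage.

The evidence for failure in heat comes from very little germplasm, so only your own test can show which of these lines are affected. Preharvest performance will still need field trials.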